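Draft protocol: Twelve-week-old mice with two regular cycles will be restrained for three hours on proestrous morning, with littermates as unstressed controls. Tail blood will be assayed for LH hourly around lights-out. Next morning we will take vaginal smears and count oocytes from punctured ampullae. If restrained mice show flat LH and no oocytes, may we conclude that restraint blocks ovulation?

Comments: All your readouts come well after the trigger. Anything that happens promptly and then clears will be undercounted. Electrically transfected stem cells pose a similar difficulty: the vesicles they shed can be richest in messenger RNA early, and a late harvest misses these, possibly because the cells have recovered.

Your late harvest is the ampulla, which holds oocytes only temporarily, so you risk overstating blockade. Some stressed mice with flat evening LH and empty ampullae carry oocytes lower down, apparently having ovulated early. As drafted, you could claim only that normally timed ovulation was disrupted. Please revise as follows.

1. Remove both oviducts whole, 16 to 17 hours after the expected LH peak, and verify ampullary oocytes in controls.
2. If an ampulla is empty, open the full oviduct with fine needles, flagging any damage.
3. Record where oocytes lie as well as how many there are.
4. Report no ovulation by collection only after two complete, negative searches.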